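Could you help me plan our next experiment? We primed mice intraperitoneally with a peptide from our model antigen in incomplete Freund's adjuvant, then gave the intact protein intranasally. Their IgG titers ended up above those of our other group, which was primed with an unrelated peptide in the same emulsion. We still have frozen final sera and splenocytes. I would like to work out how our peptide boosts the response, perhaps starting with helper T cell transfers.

Hold the transfers until you know which group moved. Your comparison peptide may have lowered titers, which can happen by around threefold even without homology or early immunogenicity. Support for this is limited, but your present data cannot exclude it and show only a difference.

1. Repeat both groups alongside mice primed with peptide-free emulsion. This is the essential addition. Include buffer-primed mice too, and keep protein dosing identical.

2. Take the standard deviation s of your log10 titers and the log difference d you want to detect. Use 16s²/d² mice per group, plus extra for multiple comparisons.

3. Run ANOVA on log titers with Tukey intervals. Pursue boosting only if your peptide exceeds both emulsion alone and the unrelated peptide. If only the unrelated group departs from emulsion alone, downward, report suppression. Imprecise estimates warrant neither conclusion.

4. Meanwhile, test your frozen samples against the unrelated peptide, although a negative result won't clear it. In the repeat, compare antigen-specific cytokines with the emulsion-only mice.

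5. Map antibodies to individual antigen peptides, since specificity can change while total IgG stays constant.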